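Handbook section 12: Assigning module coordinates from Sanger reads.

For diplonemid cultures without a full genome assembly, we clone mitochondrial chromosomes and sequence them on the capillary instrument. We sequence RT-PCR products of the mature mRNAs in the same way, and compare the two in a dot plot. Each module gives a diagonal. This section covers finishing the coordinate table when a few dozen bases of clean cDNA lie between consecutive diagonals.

Most people first shrink the dot-plot window and then screen more clones for a tiny missing module. Both efforts can be wasted. Dense A-to-I and C-to-U editing often lies at module ends and erases the diagonal there, so the source may be in a clone you have already read. Test both neighbours before picking colonies.

1. Copy the DNA following the upstream diagonal and the DNA preceding the downstream one, in mRNA orientation. Take somewhat more than the gap length, because either side could supply all of it.
2. In working copies of the flanks and cDNA, replace G with A and T with C. Inosine reads as G and uridine as T, so this hides both edits.
3. Continue both diagonals without gaps. Substitutions preserve spacing, and the two modules may share the stretch.
4. Restore the letters. Accept only clone A opposite cDNA G and clone C opposite cDNA T, because recoding also hides the reverse changes, which these edits cannot produce.
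5. Weigh the length. At equal base frequencies, L bases fit by chance with probability 0.5^L, so three bases fit one time in eight.
6. Consider leftover junctional Ts as appended uridines, which need no template and can reach about 50 nucleotides.
7. Enlarge each module that fits, leaving the count unchanged. Enter edits and appended uridines separately, and flag bases that could have either origin.
8. Check independent DNA traces to exclude a genomic variant. Sequence precursor RT-PCR products spanning module body, stretch and unprocessed flank, with a control lacking reverse transcriptase, to establish that they share one RNA. The edited translation should generally resemble homologues more closely.
9. If neither side fits, search every DNA trace in recoded form, and then screen new clones. Real short modules and uncloned chromosomes remain possible, so enter the stretch as unassigned meanwhile.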